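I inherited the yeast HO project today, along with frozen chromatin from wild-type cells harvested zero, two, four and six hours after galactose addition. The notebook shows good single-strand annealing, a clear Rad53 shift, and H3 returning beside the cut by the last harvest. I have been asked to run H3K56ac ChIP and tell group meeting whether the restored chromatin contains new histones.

I could wrongly report "no new histones" from these tubes. Sirtuins apparently take the acetyl group off too fast for it to accumulate, Rad53 shift notwithstanding, so I expect a level trace.

I need fresh cultures, with and without 25 mM nicotinamide from induction onward to inhibit them. Even then the signal fades, so I will tighten the harvests around product appearance. I will divide input-normalized H3K56ac by input-normalized H3 and compare with time zero, looking for a drug-dependent bump near the cut that an uncut locus lacks.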